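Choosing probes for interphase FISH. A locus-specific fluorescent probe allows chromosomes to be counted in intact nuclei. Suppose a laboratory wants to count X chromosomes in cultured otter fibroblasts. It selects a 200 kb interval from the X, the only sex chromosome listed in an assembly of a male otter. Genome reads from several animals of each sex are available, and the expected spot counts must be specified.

Coordinates alone cannot predict the count, because a male assembly may embed Y sequence in its X. Such a probe would leave female nuclei dark. Normalise each animal's depth to its autosomes, keep uncovered bases, and divide female by male depth within the interval. A ratio near 2 predicts two female spots and one male spot, while 1 predicts two in each. Below about 0.3, suspect Y and confirm by male-specific PCR. Genuine Y sometimes exceeds that threshold, so choose an interval close to 2.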